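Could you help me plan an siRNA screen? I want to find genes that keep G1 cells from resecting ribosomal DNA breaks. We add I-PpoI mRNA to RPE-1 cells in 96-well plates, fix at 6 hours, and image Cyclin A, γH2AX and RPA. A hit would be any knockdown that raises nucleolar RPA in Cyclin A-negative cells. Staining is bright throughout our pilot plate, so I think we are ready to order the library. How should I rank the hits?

Change the fixation time first. Ordinary G1 cells acquire nucleolar RPA from about 4 hours, possibly through continued cutting, so at 6 hours your controls may already resemble hits.

Run control wells at 0, 1, 2, 4 and 6 hours. Screen at the earliest time when both groups are comparably damaged and S/G2 RPA exceeds the inactive-nuclease background, probably 2 hours. Rank knockdowns by how far they raise the RPA-positive fraction of damaged G1 cells over control siRNA at that time. Treat effects on late G1 signal as a separate question.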